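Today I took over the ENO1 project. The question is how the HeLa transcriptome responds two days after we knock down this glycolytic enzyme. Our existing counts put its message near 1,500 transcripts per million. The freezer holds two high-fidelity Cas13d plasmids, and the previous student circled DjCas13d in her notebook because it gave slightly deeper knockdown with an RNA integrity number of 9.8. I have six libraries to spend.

That expression level decides it for me. So much target will activate plenty of enzyme, and activated DjCas13d can cut bystanders and shift hundreds of genes while the integrity score stays high. I expect nearly the same knockdown from hfCas13d, with far fewer artifacts, so it gets all six libraries: three targeting and three non-targeting.

Published experience is mixed, so I will first test both enzymes alongside an untargeted fluorescent reporter. If the ENO1 guide repeatedly dims it relative to the non-targeting guide, I will suspect bystander cleavage.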